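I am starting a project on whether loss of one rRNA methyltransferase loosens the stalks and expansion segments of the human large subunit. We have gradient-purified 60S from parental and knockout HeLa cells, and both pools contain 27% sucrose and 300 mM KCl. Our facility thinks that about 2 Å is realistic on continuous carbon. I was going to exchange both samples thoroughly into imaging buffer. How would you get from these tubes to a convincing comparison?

The most valuable change is to drop the thorough exchange. You would gain contrast, but free 60S can aggregate and lose peripheral order when its sucrose is taken away. That can happen on carbon beneath a 2 Å headline resolution, and it would resemble the phenotype you are seeking. Keep about 12% during concentration and about 1.2% at freezing, treating both lines identically.

First, prepare a diluent of 9% sucrose, 54 mM KCl, 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT. Add 5 mL per millilitre of pool to obtain 12% sucrose and 95 mM KCl. For other pools, use (6 × target − pool)/5.

Next, spin each sample down to roughly 2 µM in an ultrafiltration unit, without topping up. You can snap-freeze it here.

When the plunger is ready, add one part stock to nine parts of 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. You now have 200 nM subunits in 1.2% sucrose. Any other dilution needs its sucrose adjusted separately. Leave 4 µL on glow-discharged thin carbon for 40 seconds at 4 °C, then blot and plunge.

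Experience is limited, and neither the best level nor the reason it helps is established, so inspect slightly higher and lower levels for clumps and contrast. Tomograms, if available, will reveal ice thickness, particle depth and clustering at hole rims.

Finally, compare the peripheries at about 6 Å using the same number of particles. Look for weak features gathered on one side, which could indicate interface contact. Before blaming the knockout for any gap, remake both samples with more sucrose. If the gap fills, suspect handling. Expect the L1 stalk and expansion segments to stay somewhat softer than the core even in healthy particles.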